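Blocking something often leaves part of it running, and that part can matter. I've been reading about LDN-193189, which inhibits a receptor in one branch of TGF-β signalling. Some signal gets through, possibly because the inhibited receptor still presents its substrate to a partner. Adding a little of the partner's inhibitor finishes the job, so persistent signal doesn't make the first receptor dispensable.

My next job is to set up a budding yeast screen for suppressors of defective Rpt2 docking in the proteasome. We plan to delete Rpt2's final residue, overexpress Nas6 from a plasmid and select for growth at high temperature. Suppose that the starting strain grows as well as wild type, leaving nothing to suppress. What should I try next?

I'd be assuming that my block was complete, when surviving function could explain the healthy growth. The clipped tail resembles the drugged receptor, impaired but perhaps still binding, in this case through its conserved tyrosine. That mechanism is untested, but I could abandon a workable screen by deciding that Rpt2 docking doesn't count.

My way to finish the job is genetic. One-residue deletions sensitize Rpt3 and Rpt5 mutants to Nas6, whereas Rpt2 takes removal of the whole motif and still responds less. I'll delete all three residues, which leaves viable cells and adequate 26S. Then I'll confirm dissociation in ATP-containing extracts with 0.1 and 1 µM Nas6, and check that the growth defect is large enough to select against.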